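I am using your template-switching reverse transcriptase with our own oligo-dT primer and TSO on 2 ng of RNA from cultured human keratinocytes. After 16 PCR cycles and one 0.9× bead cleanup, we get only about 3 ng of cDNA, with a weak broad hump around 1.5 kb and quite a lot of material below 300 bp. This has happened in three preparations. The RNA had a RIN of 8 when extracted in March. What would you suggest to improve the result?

My best bet is that primer and TSO artefacts are competing with too little cDNA. The 1.5 kb hump suggests that you are making full-length product, but I would expect tens of nanograms from this input.

Try a TSO with a 5′ biotin block to suppress concatemers, using a fresh aliquot because its RNA bases degrade. Block the oligo-dT too, with 5′ biotin-TEG, since an unmodified primer can form byproducts of its own. The gain is uncertain, so test it beside your present primer, and compare your current concentration with a fourfold reduction. Keep the TSO at 1 to 2 µM, include RNase inhibitor, and reverse transcribe for 90 minutes at 42°C.

The other likely cause is RNA that has degraded or been lost in storage since March, especially if kept dilute. Recheck its integrity, measure the stock by Qubit, and dilute it just before use in low-binding tubes.

To distinguish these, run your sample beside 2 ng of intact control RNA and a no-RNA reaction. If the control works, re-extract or repurify your RNA. Strong short products in the blank point to the oligos, and poor yield from both RNAs points to the reagents or cleanup. Save a little of each PCR before cleanup to check for bead losses.

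Use 0.6 to 0.7× beads to remove the short material, without overdrying them, and add two cycles only once the background is controlled. If the control still fails with fresh oligos, send us the traces and enzyme lot number.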